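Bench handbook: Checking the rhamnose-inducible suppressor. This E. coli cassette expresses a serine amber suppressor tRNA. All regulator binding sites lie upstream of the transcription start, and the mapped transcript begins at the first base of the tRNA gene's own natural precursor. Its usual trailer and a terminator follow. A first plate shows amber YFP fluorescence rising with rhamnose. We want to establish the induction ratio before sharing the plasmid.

Use the cassette as built. Suppressors can fail when an operator is transcribed and leaves foreign RNA on the tRNA's 5′ end, which calls for a hammerhead ribozyme to cut it away. Here the regulatory sites are not transcribed. RNase P receives its normal precursor, so ordinary host processing is appropriate.

1. Grow replicate cultures with and without rhamnose in the same glucose-free medium, because glucose dampens this promoter's response.
2. Include cells without YFP, which establish autofluorescence, and cells with only the amber reporter, which reveal readthrough that occurs without a suppressor.
3. Run a constitutive suppressor alongside them, so that a weak plate can be traced to either the reporter or induction.
4. Read all cultures at a similar growth stage. Subtract medium blanks and divide fluorescence by optical density to account for differences in cell number.
5. Subtract the value for YFP-free cells, then divide induced by uninduced signal to obtain the ratio. If uninduced cells are indistinguishable from background, use a more sensitive assay before quoting a number, because the denominator is unreliable.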